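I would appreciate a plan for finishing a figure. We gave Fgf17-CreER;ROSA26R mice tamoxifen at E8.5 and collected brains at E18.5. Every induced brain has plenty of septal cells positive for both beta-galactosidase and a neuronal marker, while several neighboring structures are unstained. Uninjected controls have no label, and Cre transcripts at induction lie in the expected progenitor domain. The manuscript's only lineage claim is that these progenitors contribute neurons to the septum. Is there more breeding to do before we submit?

Most people would photograph the labeled neurons and report a septal contribution, and that is the right course here. You need no further breeding.

Extra work becomes necessary when an argument rests on unstained tissue. A blank can result from weak or mistimed Cre, which should be examined first because ROSA26R labels most adult forebrain neurons with suitable drivers. There is also qualitative, unexplained evidence that it misses some neurons in Fgf17-CreER and Fgf8-CreER lineages. Findings are inconsistent across labs, so anyone claiming absence should check their own line against a neuronal reporter such as Tau-lox-STOP-lox-mGFP-IRES-nLacZ.

Your only claim concerns cells that did stain. Overlooking additional neurons could not undo it, so finish the figure in the ordinary way.

1. Select rostral, middle and caudal septal sections using anatomical landmarks, so readers can see where the descendants settle.

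2. Show the two channels separately and merged in single optical sections. This establishes that the reporter and neuronal marker occupy the same cell.

3. Place an uninjected control alongside, imaged with the same settings, to show that labeling depends on tamoxifen.

4. Include the Cre expression panel, which connects the marked cells to the intended starting domain.

5. Give the dose, injection day, collection age and numbers of animals and litters. Explain that the pulse marks cells over approximately the following 12 to 48 hours.

6. State that Fgf17-expressing progenitors marked by the E8.5 pulse contribute neurons to the septum by E18.5. If you include counts, call them labeled neurons, since a pulse need not capture the entire lineage.

Should the legend mention the neighboring structures, simply say that no label was detected there with this driver, schedule and reporter. Your septal conclusion is ready to submit.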